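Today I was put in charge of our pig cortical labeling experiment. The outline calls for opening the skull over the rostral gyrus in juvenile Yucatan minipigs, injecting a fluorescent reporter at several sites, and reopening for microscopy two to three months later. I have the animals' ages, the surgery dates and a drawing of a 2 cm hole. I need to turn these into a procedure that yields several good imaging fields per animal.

My instinct is to fill the circle evenly, but these pigs will be growing throughout the wait. The skull will thicken and remodel while the brain changes little in size and tilts relative to it. I should expect the lateral cortex to end up under bone and the medial cortex to remain in view. Placement is therefore my main decision.

1. I will position the hole so that the target lies in its medial half.

2. I need to stop healing dura from sticking to the cortex. With the table 30–45 degrees head-up and end-tidal CO2 at 33–35 mmHg, I will slide a flat, clear PDMS disk 5–10 mm under the dural edges. I will glue it to the dura, since sutures tear through and loose disks wander.

3. I will inject through the disk in the medial half, getting my spacing from front to back. I must leave room for the objective and avoid the sagittal sinus and its veins. Then I will photograph the vessels and measure each site's distance from the rim.

4. I will fit a rigid polypropylene ring to limit ingrowth, keeping it separate so that the disk goes in gently. The skin closes over everything because pigs rub their heads.

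5. At reopening, I will match the vessels, repeat the measurements and image medially first. If a site is missing, I will follow its vessels to the rim, extend the hole laterally, resecure the disk and check fluorescence. Only then can I call it failed expression.

6. If the entire field is opaque, I will look for a membrane under the disk, remove it and replace the disk.

The medial preference comes from uncontrolled observation, with no established margin in millimeters. My paired measurements will set the offset for later animals, and I will recheck the direction if we change breed, age or location.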